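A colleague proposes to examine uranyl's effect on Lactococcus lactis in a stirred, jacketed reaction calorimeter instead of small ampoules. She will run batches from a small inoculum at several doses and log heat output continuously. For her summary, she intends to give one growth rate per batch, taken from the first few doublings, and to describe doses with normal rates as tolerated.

The vessel is suitable, but a normal starting rate cannot establish tolerance. In one strain of this species, uranyl weakens the second metabolic peak while leaving the first doublings almost untouched.

She should follow replicated batches and vehicle controls until heat output subsides, subtract cell-free backgrounds including stirring heat, and plot heat flow P against cumulative heat H. Each phase should be compared with the control, with time traces kept for lag.

If she wants parameters, she can fit phases individually, without transitions or tails, to P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is maximal rate, H0 is extrapolated heat at exhaustion, and a higher Hf indicates poorer apparent nutrient affinity. The initial slope is r0·H0/(H0 + Hf), so increases in r0 and Hf can cancel. She should give all three, without taking cancellation as evidence that cells compensate. Fitting has no demonstrated advantage over peak heights and positions.

I recommend approving the runs, with "tolerated" reserved for doses whose entire curves match the control.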